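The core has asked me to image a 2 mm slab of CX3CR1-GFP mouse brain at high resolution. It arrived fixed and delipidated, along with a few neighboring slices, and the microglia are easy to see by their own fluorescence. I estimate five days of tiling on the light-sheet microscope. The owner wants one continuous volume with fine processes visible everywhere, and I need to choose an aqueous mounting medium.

The last tile will wait five days at room temperature. GFP fades during that wait however gently I illuminate, so those microglia could appear less branched. The ingredient I most need is 1% EDTP, or Quadrol, which boosts the signal and slows its decline.

For 100 g of medium, I will combine 25 g urea, 22.5 g sucrose, 22.5 g antipyrine, 10 g triethanolamine, 1 g EDTP and 19 g water, then measure the refractive index. Triethanolamine alone will not do, because its brightening partly wears off.

I will soak the slab in the dark at 25 °C, with daily changes, until it is transparent. One day is only my starting guess. Then I will embed it in 2% agarose in that medium and set it at 4 °C. The bath must contain 1% EDTP too, or it will leach away.

Long-term protection is incomplete and poorly quantified. I will first run the neighboring slices with and without EDTP, keep exposures short, and close the real acquisition by retaking its opening field.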